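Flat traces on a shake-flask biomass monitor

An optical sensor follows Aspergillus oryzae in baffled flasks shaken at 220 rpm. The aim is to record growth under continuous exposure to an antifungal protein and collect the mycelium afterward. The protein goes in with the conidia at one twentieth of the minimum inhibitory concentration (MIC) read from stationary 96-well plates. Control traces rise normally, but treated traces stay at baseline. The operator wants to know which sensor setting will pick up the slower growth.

An MIC describes the culture conditions in which it was measured. In strongly shaken flasks, an antifungal protein added at inoculation can stop growth at roughly a sixtieth of its static plate MIC, and about half that dose can still remove some 95% of the biomass. Richer medium and more conidia are no guarantee of protection. Look inside the flasks before adjusting the sensor, because there may be nothing to detect.

1. Keep the intended flasks, volume, shaking, medium, inoculum and harvest time.
2. Test twofold dilutions from MIC/16 to about MIC/1,000 beside an untreated control, extending the series until it brackets partial growth.
3. Weigh the mycelium and select a dose that inhibits reproducibly but leaves enough to collect.
4. Confirm that the treated-to-control mass ratio holds in the main run.

Dosing established mycelium briefly would also provide material, but would measure an acute response instead. The size of this shift is known from only one protein and one fungus, and its cause is unknown, so let your own series set the dose.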